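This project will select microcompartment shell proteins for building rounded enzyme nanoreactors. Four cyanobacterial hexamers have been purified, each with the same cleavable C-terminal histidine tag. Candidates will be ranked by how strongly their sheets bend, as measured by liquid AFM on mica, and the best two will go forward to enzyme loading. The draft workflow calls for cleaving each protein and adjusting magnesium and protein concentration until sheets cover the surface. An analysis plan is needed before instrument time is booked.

The ranking will use uncleaved proteins. Cleavage can abolish adsorption, and restoring it with magnesium and heavier loading can flatten sheets, making good candidates resemble poor ones. A retained cationic tag is thought to act as a flexible tether that permits bending.

1. Each protein will be deposited at 50–100 ng in phosphate, pH 6.5, without divalent cations or glutaraldehyde. Empty surfaces will prompt a half-unit pH reduction or slightly more protein.

2. Only islands surrounded by bare mica will be scored. Scans taken minutes apart will not be averaged, because patches remodel.

3. Layer height will be compared with structural thickness. An excess of roughly a nanometer will count as support for tethering.

4. Candidates will be ranked by arctan(rim rise / horizontal distance) in patches of similar width. Relief approaching one protein thickness will be flagged as possible stacking.

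5. Leading candidates will be retested with a different linker or a short lysine tag.

The ranking will remain provisional, since curvature on mica does not guarantee rounded assemblies in solution.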